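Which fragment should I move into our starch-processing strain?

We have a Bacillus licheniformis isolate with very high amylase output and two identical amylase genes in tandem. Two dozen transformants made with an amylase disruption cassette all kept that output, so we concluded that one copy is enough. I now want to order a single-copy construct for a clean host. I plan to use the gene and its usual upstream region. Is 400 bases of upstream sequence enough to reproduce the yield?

Hold the order until you know which copy was enough. Your transformants may all have lost the same copy, because identical repeats need not yield knockouts equally often. If the second copy drives production from the duplication junction and was never hit, your construct would omit the sequence responsible, however much native upstream DNA you included.

Begin by examining that junction for a strongly transcribed gene running toward the amylase gene without an intervening terminator. Compare amylase transcript with that of a single-copy relative, too. An increase far above twofold suggests more than dosage.

Most importantly, locate the cassette in every clone. Run two PCRs sharing a primer beyond the insertion site. Anchor the other primer upstream of the duplication for the first copy, and across the junction for the second. Check which product shifts and that the duplication is retained.

Make sure about a dozen clones come from independent transformations. With no hits in one copy among n such clones, its share q could still be as high as 1 − 0.05^(1/n) at 95% confidence, or 22% for twelve. You would need ln(0.05)/ln(1 − q) clones for a 95% chance of recovery, meaning 59 at 5%, and q may be zero. Consider a position-specific homology arm instead, and check by mapping, as its success is not established.

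If you get both mutants and both keep the yield, either copy suffices, and your native design is reasonable. If only one mutant loses output, base the construct on that copy and its upstream region.

If a mutant stays missing, compare a promoterless reporter with native-promoter and junction-plus-promoter versions, checking that growth burden is not distorting the signals. A clearly stronger junction version is a good reason to include that region in your order. It does not prove the second copy necessary, which takes a knockout, so confirm the yield in the new host before scaling up.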